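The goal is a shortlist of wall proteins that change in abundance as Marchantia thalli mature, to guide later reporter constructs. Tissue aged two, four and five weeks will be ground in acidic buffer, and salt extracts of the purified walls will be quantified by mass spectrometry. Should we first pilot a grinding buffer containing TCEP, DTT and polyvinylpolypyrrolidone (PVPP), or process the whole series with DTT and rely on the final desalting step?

The choice follows from how the abundances are obtained.

1. Every abundance comes from an extract, so an age comparison needs usable extracts at every age.
2. At pH 4.6, five-week-old tips give dark brown to blackish extracts despite DTT. Differences in preparation quality could therefore be mistaken for development.
3. A 10DG desalting column leaves the dark material in the sample, so the intervention belongs earlier.
4. Grinding with 10 mM TCEP, 20 mM DTT and PVPP gives usable extracts across weeks two to five. TCEP is a likely but unproven reason, so the thing to pilot is the complete mixture.
5. The oldest tissue is the demanding case. At roughly 20 µg of protein per fresh gram, it requires several grams per grind.

Accordingly, divide one five-week harvest into duplicates of four treatments: 20 mM DTT, 30 mM DTT and the mixture, each corrected to pH 4.6, plus uncorrected mixture with its pH measured. Give all 1% PVPP and equal handling time. Select a pale treatment with sufficient protein and reproducible bands, and build the shortlist from a series prepared entirely that way.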